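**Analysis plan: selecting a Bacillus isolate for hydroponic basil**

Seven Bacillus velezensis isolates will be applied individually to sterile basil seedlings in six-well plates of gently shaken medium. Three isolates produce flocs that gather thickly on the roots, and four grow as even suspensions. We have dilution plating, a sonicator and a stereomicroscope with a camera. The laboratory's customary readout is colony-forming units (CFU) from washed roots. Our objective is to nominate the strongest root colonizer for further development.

**Rationale.** Washing can remove most of a thick biofilm, so the customary readout could penalize the three flocculating isolates. Sonication cannot restore cells already discarded, and detachable flocs may help an isolate reach other roots. We will therefore use two outcomes: load on the inoculated root and load established on a sterile partner.

**Allocation.** Each isolate will colonize 19 similar seedlings for 48 hours. Eight will be counted directly, eight will serve as donors, and three will be imaged.

**Handling.** All seedlings will receive exactly two slow dips in fresh medium. Visible flocs will never justify another dip. The imaging seedlings will be photographed in the well and after dipping, and losses will be graded before counts are seen.

**Transfer.** Each intact donor will join an identified sterile partner in fresh medium as the sole source of bacteria. After 48 hours at 90 rpm, the partner will be dipped and harvested.

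**Enumeration.** Roots will be measured and sonicated in 1 mL of saline until counts level off, with microscopy for residual clumps and chains. From dilution plates, we will compute CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × millimeters of root).

**Decision rule.** Isolates will be ordered by mean log CFU/mm for each outcome. If the orders agree, the leader is nominated. If they conflict and images show substantial shedding, direct counts will be reported as lower bounds and partner counts will take priority. If shedding is slight, direct counts will stand. Finalists that can be labeled will compete one-to-one against the same reference strain.

**Limitations.** Partner counts reflect donor load, dispersal, attachment and growth together, and are also reduced by dipping. The approach rests on derivatives of a single Bacillus strain, so our images must establish its relevance here. We will apply no numerical correction for shedding. Claims about soil persistence or plant growth will await pot tests.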